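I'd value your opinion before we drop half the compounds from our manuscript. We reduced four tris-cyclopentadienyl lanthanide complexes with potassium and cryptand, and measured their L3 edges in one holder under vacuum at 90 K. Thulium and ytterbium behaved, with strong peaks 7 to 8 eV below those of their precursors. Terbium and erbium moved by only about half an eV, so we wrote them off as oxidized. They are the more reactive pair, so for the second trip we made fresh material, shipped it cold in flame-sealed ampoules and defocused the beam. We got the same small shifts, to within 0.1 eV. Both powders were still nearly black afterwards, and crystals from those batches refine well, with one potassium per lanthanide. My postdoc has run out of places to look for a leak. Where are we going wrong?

Probably only in the interpretation, so keep all four. Thulium and ytterbium gain a 4f electron, giving the large shift. In this ligand set, divalent terbium and erbium gain a largely 5d electron, which barely changes core screening, so half an eV is expected. The reproducibility, color and potassium count all support reduction.

I'd stop leak hunting and finish the case:

1. Compare second derivatives of your terbium and erbium spectra, with identical light smoothing. Each precursor's faint shoulder should give an extra minimum 2 to 3 eV below its peak. Its absence after reduction, at comparable noise, indicates predominantly divalent material in the beam, while mere weakening suggests trivalent contamination. If beamtime allows, check that a 1:1 mixture shows it.
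2. Compare metal-centroid distances with the precursors. Expect increases near 0.03 Å, versus 0.1 Å or more for thulium and ytterbium.
3. Record UV-visible spectra in cold THF, looking for intense bands that vanish in air.
4. Add magnetic susceptibility if referees want more, since these edges alone cannot establish purity.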